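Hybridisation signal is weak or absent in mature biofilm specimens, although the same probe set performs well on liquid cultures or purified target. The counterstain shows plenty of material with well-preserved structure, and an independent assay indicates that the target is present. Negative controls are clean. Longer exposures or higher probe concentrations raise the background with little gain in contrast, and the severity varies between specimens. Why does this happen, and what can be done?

Most likely, the matrix and cell walls are keeping probes from their target, with biofilm age and thickness explaining the variability.

- To improve access, cut 5 to 10 µm cryosections and titrate lysozyme (1 to 10 mg/ml, 10 to 30 minutes, 37°C), adding lysostaphin for staphylococci.
- Dormant cells may contain too little RNA despite a positive bulk assay, so amplify with HCR.
- Autofluorescence can bury weak signal. If unprobed sections glow, use far-red dyes.

To distinguish these, run a universal rRNA probe on adjacent sections with and without digestion. Rescue by digestion indicates poor access, whereas bright universal signal without specific signal suggests scarce target. Good counterstaining doesn't prove access, since small dyes enter more easily. If both probes stay dim, try PNA probes, which penetrate better.

If you're targeting matrix mRNA in Pseudomonas aeruginosa, bound extracellular DNA can mask it. Pretreat unfixed samples and controls with RNase-free DNase I (0.05 to 0.1 mg/ml, 30 minutes, 37°C), titrating so the DNA fibres survive.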